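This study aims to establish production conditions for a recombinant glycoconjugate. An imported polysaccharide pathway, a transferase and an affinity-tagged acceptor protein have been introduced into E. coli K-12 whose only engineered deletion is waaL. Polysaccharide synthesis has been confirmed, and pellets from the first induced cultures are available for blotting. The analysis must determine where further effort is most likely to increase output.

The customary approach is to screen induction settings, which assumes that a host without O-antigen is neutral. However, its surviving O-antigen genes can depress glycosylation throughout such a screen.

We will therefore first calculate glycosylated signal over glycosylated plus unmodified signal from unsaturated anti-tag blots. High conversion will justify retaining the strain. Low conversion will trigger deletion of wbbH through wbbL, provided the imported pathway needs none of them. Since benefit is established for few systems, adoption will require better conversion and more purified conjugate sugar per litre under matched plasmids and induction.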